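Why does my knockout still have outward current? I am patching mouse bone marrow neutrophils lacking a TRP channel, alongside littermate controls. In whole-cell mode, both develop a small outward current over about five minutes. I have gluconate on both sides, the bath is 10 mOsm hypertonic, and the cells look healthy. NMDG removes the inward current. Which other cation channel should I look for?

A current like this can appear simply because your pipette dialyzes the cell. That activates LRRC8A anion channels, which need no swelling in neutrophils. Bath gluconate then enters, with around one-sixth of chloride's permeability, and registers as outward current. Your NMDG result identifies only the inward component.

Before hunting another channel, let the current develop and replace external gluconate with chloride. Match free divalents, remembering that gluconate binds them, and correct for junction potentials. If the outward limb grows, you have an anion contribution.

The fix is to repeat both genotypes with 100 µM NPPB present from break-in onward. Hold pipette ionic strength around 150 mM, since lowering it makes matters worse. Confirm that NPPB leaves your wild-type TRP current alone, preferably in perforated patch, then redo the chloride swap to look for incomplete block. Support for needing the blocker in gluconate is only qualitative, so that check matters.

Alternatively, use amphotericin perforated patch for everything. The anion current barely appears, though you lose pipette delivery of messengers and risk spontaneous oxidase activity.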